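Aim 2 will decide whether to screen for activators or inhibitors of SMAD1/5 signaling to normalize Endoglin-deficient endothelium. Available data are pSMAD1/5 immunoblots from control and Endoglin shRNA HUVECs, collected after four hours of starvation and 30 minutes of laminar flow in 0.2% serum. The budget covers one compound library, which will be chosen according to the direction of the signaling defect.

The direction of this defect depends on ligand supply and flow duration. Knockdown lowers acute pSMAD1/5 when serum-derived BMP9/10 is scarce, has no detectable acute effect in 20% serum, and elevates it there by 24 hours. Existing blots could therefore wrongly favor activators.

We will compare unstarved knockdown and control cells in 20% serum under static, low-shear and high-shear conditions, harvesting at 30 minutes and 24 hours. The flow-adapted comparison will determine the library. Because this pattern is known only from cultured HUVECs, the choice will need validation in vessels.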